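Why would enriching a protein weaken some of its signals? I've read that aggrecan from diseased aorta is captured through its negatively charged sugars. Pieces clipped from one end have no such chains, elute early and are underrepresented in the collected fraction. Any recovery step can miss forms that lack the handle it uses.

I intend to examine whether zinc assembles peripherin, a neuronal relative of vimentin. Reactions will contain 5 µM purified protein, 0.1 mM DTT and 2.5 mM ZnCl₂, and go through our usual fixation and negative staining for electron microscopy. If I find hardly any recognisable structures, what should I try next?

My handle is adhesion to the grid, and assembly might weaken it, much as clipping deprives those fragments of theirs. I'd then mistake uncollected product for no product. Zinc-treated vimentin gives poor grids despite forming bundles visible by light, probably because they don't stay attached. Peripherin may or may not share this behaviour.

My next move would be to mix 5 µL of 10 µM protein with 5 µL of 5 mM ZnCl₂ on a slide. After 15 minutes under a coverslip, I'd look without washing, using differential interference contrast and then fluorescence with labelled peripherin included. Protein-containing fibres, absent from a zinc-only slide, would show what the grids had missed. I'd continue using electron microscopy for NaCl-induced filaments.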